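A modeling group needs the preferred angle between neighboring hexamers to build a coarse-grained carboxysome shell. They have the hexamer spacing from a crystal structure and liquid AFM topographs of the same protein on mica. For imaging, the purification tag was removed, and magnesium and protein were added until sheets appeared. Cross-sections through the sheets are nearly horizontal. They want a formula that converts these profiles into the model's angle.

Entering zero degrees could build the flatness of mica into the model. An adsorbed patch balances bending energy against adhesion. Flattening a weakly associated sheet costs little and brings more protein into contact with the surface. When adhesion dominates, many preferred angles yield the same horizontal profile, and no formula can distinguish them.

The attachment must therefore tolerate different heights across a patch, as flexible cationic tags probably do. Repeat the imaging with the histidine tag and linker intact, depositing 50–100 ng in phosphate or MES at pH 6.5 without divalent cations.

For an isolated dish, measure the rim rise h at horizontal distance r from its center. Its average slope is arctan(h/r). For a spherical cap of radius R, Pythagoras gives R² = r² + (R − h)², so R = (r² + h²)/(2h). Neighbors separated by d then differ in tilt by approximately d/R radians.

Treat this angle as provisional. Check that it survives a change of linker, and remember that bending on mica does not establish bending in cells.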